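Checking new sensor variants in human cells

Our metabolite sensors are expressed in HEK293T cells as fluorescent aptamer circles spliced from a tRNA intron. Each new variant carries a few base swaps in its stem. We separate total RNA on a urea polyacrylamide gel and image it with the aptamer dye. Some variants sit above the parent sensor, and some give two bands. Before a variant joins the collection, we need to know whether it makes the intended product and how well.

An RNA circle can keep some structure in urea, so its position may reflect shape as well as length.

1. Record shifts and doublets as unexplained. Either can occur with a single junction, so even "possible mis-splicing" is premature.
2. Write out the circle expected from normal cuts, including the swaps, to serve as your reference.
3. Reverse transcribe parent and variant, then amplify with divergent primers. Products spaced one circle length apart support circularity.
4. Sequence the junctions and align each to its own precursor. This is the deciding step, because moved boundaries add exon bases or remove intron bases. For doublets, read several clones, since bulk reads can hide minor products.
5. If junctions match, enter "no splice-site change detected." Folding or base modification is then the leading explanation, although neither is proven.
6. Calculate circle / (circle + precursor) per lane across biological replicates. Check both bands against a loading control, because precursor decay inflates the fraction.
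7. Stain in vitro precursor transcripts with aptamer dye, then total RNA stain. A dye-to-total ratio below the parent's suggests misfolding, which confounds step 6.

Evidence on how often such shifts occur is thin, and some mutations may really move a cut, so sequence every shifted variant.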